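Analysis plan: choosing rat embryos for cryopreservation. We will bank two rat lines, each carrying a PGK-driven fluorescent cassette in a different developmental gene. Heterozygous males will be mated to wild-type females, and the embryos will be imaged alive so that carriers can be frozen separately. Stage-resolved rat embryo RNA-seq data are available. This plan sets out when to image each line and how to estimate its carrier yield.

Imaging times will be chosen separately for the two lines, from the timing of their host genes. A shared promoter does not justify a shared schedule, because PGK reporter onset can follow the insertion locus. In mice, signal can rise around the 8-cell stage at Pou5f1 but only in blastocysts at Sox2. That evidence is qualitative and limited to two mouse loci, so it needs checking in rats.

For each gene, provisional onset will be the stage of strong zygotic transcription in the rat data, excluding maternal RNA and trace expression. The expected visible fraction will be p = t × d, where transmission t is 0.5 and d is the fraction of carriers detectable. We will initially set d near zero before onset and near one afterwards.

To measure d, we will image individual embryos repeatedly beside noncarriers and then genotype them. Banking will use the earliest stage giving clean separation. If well under half fluoresce, dark embryos will remain unclassified, and the count will not be reported as carrier yield.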